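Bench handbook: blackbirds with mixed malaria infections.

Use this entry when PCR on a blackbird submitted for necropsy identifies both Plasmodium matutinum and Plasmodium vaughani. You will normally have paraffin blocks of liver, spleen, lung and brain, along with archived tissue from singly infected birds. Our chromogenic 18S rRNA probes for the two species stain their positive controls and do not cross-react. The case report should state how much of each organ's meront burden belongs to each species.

1. Cut four consecutive thin sections per block. Stain them, in order, with the matutinum probe, the Plasmodium genus probe, the vaughani probe, and haematoxylin and eosin. **Never omit the genus section.** Species probes with good controls can still miss meronts in some birds, and simply adding their counts hides the loss and exaggerates the better-stained species.

2. Run several single infections of each species the same way. The ratio of species density to genus density shows how sensitive each probe is and whether that varies.

3. Count meronts per unit area in corresponding regions, recording M for matutinum, V for vaughani and G for the genus. Skip signals inside vessels that are no larger than blood cells, because these are blood stages.

4. Count repeat genus sections. Neighbouring sections differ by chance, and these calculations have no validated tolerance, so you must measure your own.

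5. Enter M/G, V/G and 1 − (M + V)/G for each organ. Label the last value "unassigned" so that readers can see how much went unidentified. Never share it out proportionally, since one probe may account for all of it.

6. Compare M + V with G. If they agree within your tolerance, report M/(M + V). If the sum is clearly greater, investigate cross-hybridization or faint genus staining. If it is smaller, report the matutinum share as M/G to 1 − V/G. These limits give matutinum none or all of the unassigned meronts.

7. Write "predominant" only when a species' lower limit clearly exceeds 50%, because sampling error widens the range further.

8. Divide densities by the step 2 sensitivities only when those are stable between birds and the corrected sum matches G. Otherwise the correction is unsupported, so retain the range and consider another rRNA target region.

9. State the limitations. A third species or unequal detection by the genus probe invalidates the range. Without a usable genus slide, report detection alone. Do not infer competition, because we do not know when or in what order a wild bird acquired its infections.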